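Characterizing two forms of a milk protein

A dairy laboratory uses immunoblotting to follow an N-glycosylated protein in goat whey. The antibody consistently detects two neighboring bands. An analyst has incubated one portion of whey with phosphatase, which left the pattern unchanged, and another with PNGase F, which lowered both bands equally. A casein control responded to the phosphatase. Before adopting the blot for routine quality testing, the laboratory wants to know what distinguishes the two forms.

The essential experiment is to apply phosphatase after the N-glycans have been removed. Separate digests can each leave a doublet that the two enzymes together reduce to one band. The sugars may conceal a small change in migration, or sugars or folding may keep the enzyme from the phosphate. The response of casein excludes neither explanation.

1. Prepare one whey sample with protease inhibitors, omitting phosphatase inhibitors. Denature it, then counter the SDS with nonionic detergent.
2. Divide it into mock, phosphatase-only, PNGase F-only and combined reactions.
3. Add PNGase F to the last two, and incubate all four.
4. Supply phosphatase buffer and cofactors to every tube. Add phosphatase to the second and fourth, and incubate all four again.
5. Blot adjacent lanes from a gel chosen to resolve the smaller, deglycosylated forms.
6. Examine the spacing within each pair. The comparison that decides the matter is between the third and fourth reactions.

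A pair that merges with PNGase F alone differs in its N-glycans. A pair that merges on adding phosphatase, with or without prior deglycosylation, probably differs in phosphorylation. Persistence after complete digestion with both enzymes favors cleavage, O-glycosylation or alternative initiation, without excluding resistant phosphate. If several pairs appear, judge each individually.

Verify any merger by measuring the signal, which should approximate the sum of the original bands. A substantial loss suggests that one form was degraded. Repeat with inhibited or inactivated phosphatase, which should preserve the pair, and seek confirmation by mass spectrometry or a Phos-tag gel of deglycosylated protein.

Evidence for this kind of false negative is narrow, and its frequency among native proteins is unknown. The four reactions test whether it applies here, although they cannot detect phosphate that leaves mobility unaffected. Until they are run, the laboratory should record phosphorylation as unresolved.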